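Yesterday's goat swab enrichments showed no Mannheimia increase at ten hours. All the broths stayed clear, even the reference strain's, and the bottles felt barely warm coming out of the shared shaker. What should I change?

Fix the incubation temperature first. Barely warm bottles and a reference strain that didn't grow suggest the shaker was set low, switched off or left open. Treat the run as invalid, since it says nothing about the goats.

1. Check the shaker's log and ask whether anyone changed the setting or timer. Put a thermometer in a bottle of water on the platform and confirm it holds 36 to 37°C, ideally with a logger overnight.
2. Prewarm the broth, because cold bottles can lose a good part of a ten-hour run just warming up.
3. Before using more samples, inoculate fresh reference colonies into the same broth lot, with one bottle in the shaker and one in a trusted incubator. Streak the inoculum on blood agar too.
4. If only the trusted incubator gives growth, it's the shaker. If both bottles grow, yesterday's problem was probably temporary. If neither grows but the plate does, switch to fresh brain heart infusion. If the plate also fails, revive a new stock.
5. Repeat from retained swabs or fresh ones. A static 37°C incubator will do, though it may need overnight.

If you still have yesterday's broths, put them at 37°C now and subculture onto blood agar. You may recover positives, but don't trust the negatives. Label the shaker with your temperature and finish time.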